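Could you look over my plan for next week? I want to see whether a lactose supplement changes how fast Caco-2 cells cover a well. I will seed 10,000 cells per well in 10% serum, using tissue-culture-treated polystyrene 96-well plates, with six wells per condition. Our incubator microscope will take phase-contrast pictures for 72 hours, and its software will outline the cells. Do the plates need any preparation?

These coverage values come from visible cell outlines. Faint signals become a concern on gold nanocup sensors, which detect only material close to the metal. There, a 100 µg/mL polyethyleneimine coat and 20,000 cells per well can help, although reports vary and a bare-gold control is needed to check.

You are using phase contrast on culture-treated plastic, so that limitation is absent. Seed as planned without coating, include supplement-free controls, inspect some outlines by eye, and compare percentage coverage over time. Repeat with independent cultures.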